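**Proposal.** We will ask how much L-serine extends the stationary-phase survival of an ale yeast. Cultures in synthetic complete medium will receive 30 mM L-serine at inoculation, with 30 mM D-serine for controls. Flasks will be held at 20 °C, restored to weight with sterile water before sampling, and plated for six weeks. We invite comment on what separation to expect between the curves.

**Review.** Evaporation is the usual objection to so long an incubation, but restoring the weight deals with it.

My concern is that the sole baseline involves a large addition of its own. A comparison reveals only what the treatment does beyond its control, so whatever they have in common goes unseen. In malaria research, parasites engineered for drug-controlled depletion of a transport protein can be impaired even in the control condition, while growing well. It takes the unmodified parent to expose the shared defect.

Your D-serine flasks may similarly look normal while ageing abnormally slowly. In one laboratory strain, D-serine lengthens life at 10–30 mM, although it does not at 5 mM and cannot substitute for L-serine in growth. The mechanism is unknown, and L-serine does more. For an ale strain I would tentatively expect L-serine first, D-serine second and unsupplemented cells last. Your separation would then understate the benefit, and a useful supplement might be dismissed.

Please add unsupplemented flasks and test both isomers at 5, 10 and 30 mM, at least in triplicate. Compare D-serine with the unsupplemented group to find this strain's threshold, if it has one. Give L-serine's total benefit against that same group, with confidence intervals, and list its advantage over D-serine separately for each concentration.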